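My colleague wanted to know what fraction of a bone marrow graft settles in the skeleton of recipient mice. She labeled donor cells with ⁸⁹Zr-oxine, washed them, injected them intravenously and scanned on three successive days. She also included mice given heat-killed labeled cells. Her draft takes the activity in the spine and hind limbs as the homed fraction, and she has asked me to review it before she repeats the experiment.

The draft probably overstates homing, because zirconium escaping from dying cells also collects in the skeleton. Her heat-killed group can demonstrate this, but it cannot clean up the other scans. Nor can it simply be subtracted, since a living graft releases its label on a different schedule.

In the repeat, she should inject deferoxamine, 50 mg/kg intramuscularly, half an hour before the graft and three times a day through the last scan. Released metal then largely leaves in urine before bone can trap it. Starting late would miss much of the benefit. Had she used ⁶⁸Ga, oral deferiprone would be preferable.

Cells that truly reach marrow should stay visible, since the drug does not appear to strip live cells. She can check this by comparing retention in drug and buffer, and by counting flushed marrow apart from bone. An untreated graft group will estimate the background removed, and free ⁸⁹Zr with and without drug will show what escapes clearance. Supporting evidence is still thin, so she should pilot the regimen and consider whether iron depletion affects engraftment.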